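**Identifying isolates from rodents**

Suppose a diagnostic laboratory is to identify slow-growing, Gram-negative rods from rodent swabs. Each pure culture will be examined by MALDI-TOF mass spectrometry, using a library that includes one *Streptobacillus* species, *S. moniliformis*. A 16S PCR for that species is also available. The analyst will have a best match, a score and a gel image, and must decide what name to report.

The single library entry is the warning sign. Under these conditions, a sister species can score at least 2.0 as *S. moniliformis* and pass the PCR too. How often this happens is unsettled, and laboratories report differing results. Check locally by sequencing several high-scoring isolates alongside a confirmed control.

Species identification requires nearly complete 16S, with at least 99.8% identity to the type strain, and a concatenated *groEL*, *recA* and *gyrB* tree placing the isolate within the species' cluster. Until both agree, report "*Streptobacillus* sp."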